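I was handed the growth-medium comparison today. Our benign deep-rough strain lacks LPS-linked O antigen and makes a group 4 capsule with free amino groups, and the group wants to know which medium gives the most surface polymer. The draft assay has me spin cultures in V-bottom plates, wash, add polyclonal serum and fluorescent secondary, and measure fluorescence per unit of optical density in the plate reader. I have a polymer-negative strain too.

I must fix before the first wash: one gentle spin, then 0.5% formalin in plain PBS at 2 × 10^7 cells/mL, shaking overnight at room temperature. Otherwise I may just rank how much loose capsule survived my pipetting. My instinct is to spare the amines, but they probably let formaldehyde tether the polymer, and polyclonal binding can persist. That is known for only one polymer, so I'll compare live and fixed wells first, looking for higher, steadier readings while polymer-negative and unrelated-serum wells stay blank.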